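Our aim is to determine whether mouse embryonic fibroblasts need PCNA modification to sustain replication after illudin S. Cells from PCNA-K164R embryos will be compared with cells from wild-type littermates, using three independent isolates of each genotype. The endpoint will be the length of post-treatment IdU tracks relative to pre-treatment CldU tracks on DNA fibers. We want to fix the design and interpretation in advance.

**Timing.** The primary measurement will be made 3 h after drug removal. In human cells, specifically one SV40-transformed fibroblast line, the K164R defect is slight under the usual immediate label. Three hours later the mutant's tracks are significantly shortened and the wild type's are not. Mouse cells may follow another time course, so the study begins with a calibration.

**Steps.**

1. Use wild-type cells and Polκ-depleted wild-type cells for calibration. This gives a deficient control independent of the genotype being tested.
2. Prepare four cultures of each, covering drug and vehicle at waits of 0 and 3 h.
3. Apply 25 µM CldU for 30 min, wash, and apply 50 ng/ml illudin S or vehicle for 1 h.
4. Wash out the drug, complete the assigned wait in fresh medium, and apply 250 µM IdU for 30 min.
5. Score coded slides. Delayed samples have 4 h without label, so contact between colors will not be an inclusion criterion at either time.
6. Calculate R = median IdU length / median CldU length for each culture, then S = 1 − R(drug)/R(vehicle). A larger S means more drug-dependent shortening.
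7. If S separates the depleted cells from wild type clearly and equally at both times, the main experiment may use immediate labeling, with any normal-looking K164R isolate retested at 3 h. Under any other outcome, the wait stays.
8. Run all isolates with vehicle partners and the Polκ control. Compare S between genotypes, treating the isolate as the unit of replication.

**Interpretation.** A higher S in K164R cells will support a requirement for lysine 164 modification, without distinguishing slower forks from collapsed ones. If neither the mutant nor the control shortens, we will adjust the dose or interval and repeat. We will report no detectable requirement only when K164R matches wild type after the wait and the Polκ control shows shortening.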